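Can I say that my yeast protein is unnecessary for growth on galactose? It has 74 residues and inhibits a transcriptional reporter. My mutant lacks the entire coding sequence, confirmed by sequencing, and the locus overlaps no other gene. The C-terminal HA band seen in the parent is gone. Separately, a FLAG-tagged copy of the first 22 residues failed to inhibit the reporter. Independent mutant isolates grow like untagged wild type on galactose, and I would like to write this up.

Yes, you can say that for the conditions you tested.

A missing band and an inactive tagged fragment can mislead when the mutation is a premature stop. Such an allele may still make a short peptide, which a C-terminal blot cannot see and which may work until a tag is attached. In that case, you would need to compare the untagged allele with one that makes no peptide before calling it null.

Your mutant, however, has lost the whole coding sequence. It has no upstream peptide to make and no internal start to use, so you have already measured growth in a true null. Whether FLAG interferes with the 22-residue fragment has no bearing on the answer, because your strain cannot produce that fragment.

Go ahead with the ordinary comparison. Report growth rates and final densities for the isolates and wild type, with confidence intervals on the differences, and specify the medium and temperature. You can then write, "The protein is dispensable for growth on galactose under the conditions tested."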